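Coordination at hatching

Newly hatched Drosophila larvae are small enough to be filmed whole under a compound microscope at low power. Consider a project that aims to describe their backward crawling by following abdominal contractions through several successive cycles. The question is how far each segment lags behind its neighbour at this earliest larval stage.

Waiting may yield little. Third instars rarely reverse beyond two waves, but floss tied around the thorax makes them produce runs. Whether hatchlings respond likewise needs testing. Film about ten for 2 min each before tying, while wearing one filament that indents without cutting, and after removal. Look for bouts of at least three backward waves, followed by normal crawling once freed. Failing that, alter tightness and position on fresh larvae, then try repeated head touches. If the pilot succeeds, adopt the tie, call the crawling induced and report the proportion responding.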